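A membrane biologist would assume that a "transfer-deficient" ATG2A mutant lacks only lipid transfer. But I read that this protein also holds membranes together, and such mutants can do that badly too. Their failure to rescue cells therefore says less about transfer than it seems to.

Likewise, mutations meant to deafen the defence enzyme ThsA to its signal can switch it on in leaves, possibly because its sensor doubles as a brake. Both sets of mutants are named for the designer's intention, while the altered part may have other duties.

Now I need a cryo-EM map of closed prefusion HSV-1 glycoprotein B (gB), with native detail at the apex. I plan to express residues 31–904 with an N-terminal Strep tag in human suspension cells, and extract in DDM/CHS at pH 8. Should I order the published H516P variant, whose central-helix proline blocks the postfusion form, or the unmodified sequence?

H516P is also known by its intention. It removes the helix's ability to stay straight, so what else needs that? The closed trimer does. As tethering goes with transfer, my wanted state probably goes with the unwanted one. The analogy can't tell me what remains, but that is known: H516P gB is entirely in an open, primed intermediate with kinked helices. I would be describing a cracked apex as native.

I'll order wild type. Extracted gently, with its membrane-proximal region intact, it should be about 80% closed. I'll subclassify the prefusion-like particles in three dimensions and keep those with straight, bundled helices and a sealed apex. If I later need uniformity, the S392C/A527C disulfide, without proline, gives only closed particles, though it distorts the loop carrying residue 392.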